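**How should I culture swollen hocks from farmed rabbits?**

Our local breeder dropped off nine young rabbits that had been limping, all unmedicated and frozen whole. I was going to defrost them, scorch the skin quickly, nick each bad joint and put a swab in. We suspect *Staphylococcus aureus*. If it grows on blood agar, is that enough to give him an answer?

**Best answer:** Not by itself, because rabbits also carry *S. aureus* on their skin. Bacteria can build up during defrosting, and scorching may miss those deep in the coat. Your nick could put them straight into the joint.

Above all, **use 70% alcohol before the flame**. Defrost in the fridge, keep the body cavities shut, clean the site and apply the alcohol. Wait until the fur is completely dry and put anything flammable out of reach. Give it 2–4 seconds of flame, open with an unused sterile scalpel and swab the synovium, keeping off the skin edges. Ship in Amies the same day.

You will still get some contamination, so do each rabbit's sound-looking hock first as a control. If staph turns up about equally on both sides, merely finding it proves little. Plentiful pure growth from visibly diseased hocks is far stronger, and histology helps with unclear ones.

This advice rests on limited experience with piglets. See how it works for you by tallying the share of mixed plates on each side.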